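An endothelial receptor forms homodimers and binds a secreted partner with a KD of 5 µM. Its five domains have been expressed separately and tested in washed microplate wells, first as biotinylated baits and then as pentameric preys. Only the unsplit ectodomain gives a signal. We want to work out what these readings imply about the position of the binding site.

The telling detail is that the parent is a dimer. Plate signal requires a site, a competent assembly and survival through washing. Splitting may destroy the assembly, and pentamerisation need not rebuild it, so zero signal cannot imply an absent site.

Surface plasmon resonance omits washes and might let densely captured fragments pair, although neither is a proven explanation for recovered binding. Therefore, before engineering anything, immobilise all five domains and inject 0.5 to 50 µM monomeric partner. At concentration C, balancing association and dissociation gives the reference-subtracted plateau R = Rmax × C / (KD + C). Specific saturation with near-intact KD locates the main site.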